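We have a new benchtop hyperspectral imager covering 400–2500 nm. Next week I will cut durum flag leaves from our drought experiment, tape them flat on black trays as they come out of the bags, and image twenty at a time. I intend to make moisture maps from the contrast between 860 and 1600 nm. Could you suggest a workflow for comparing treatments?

One wheat leaf gives two different spectra. Its underside usually returns more near-infrared light and less at 1600 nm, so blades taped upside down will map as wetter, although the strongest water bands suggest the opposite. Anatomy or dry matter is the likely cause.

Image every leaf top side up, flip it, and repeat. Test leaf-average contrasts for side, treatment and their interaction, pairing by leaf. Compare treatments within one side, or invert PROSPECT for equivalent water thickness, after confirming that your imager gives matching estimates from both sides and tracks weighed water.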